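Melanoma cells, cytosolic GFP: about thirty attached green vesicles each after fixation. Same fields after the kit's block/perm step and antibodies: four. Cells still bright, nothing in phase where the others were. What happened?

Most likely, the detergent in the block/perm step destroyed or detached them. Formaldehyde fixes lipids poorly, so large vesicles can come off at detergent levels far below the usual 0.1% Triton. The cells survive because they are densely crosslinked.

There are three possibilities, in this order:

- Detergent removed the vesicles. Replace the kit buffer with 1 to 3% BSA in PBS. For an external epitope, omit detergent throughout, including the antibody diluent. For an internal one, try 0.0015% SDS plus 0.0006% Triton X-100 in PBS for 8 minutes at room temperature, wash once gently and keep later solutions detergent-free. This is a macrophage recipe, so check antibody access in your cells with anti-GFP in another color. Alternatively, try 0.02 to 0.05% saponin in the block and antibody solutions.
- Washing broke their thin attachments. Exchange liquids slowly by pipette at the well's edge, skip the vacuum and rocker, and keep the cells covered.
- GFP leaked out and left empty shells. Your phase images argue against this if the vesicles were visible in phase before, although shells can be very faint. Labeling with fluorescent WGA before permeabilization should reveal them.

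To tell these apart, image four fixed wells, then give one the kit buffer, one the dilute SDS/Triton, one saponin and one PBS, with identical washes. Recount the same fields. Loss in PBS points to handling, while extra loss in kit buffer points to detergent. Watching as you add the buffer may settle it in minutes.

If both milder options also strip them, fix in 4% formaldehyde with 0.05 to 0.1% glutaraldehyde for 15 minutes. Quench with 100 mM glycine, and check background and antibody binding, since glutaraldehyde can affect both. Even gentle staining can remove many vesicles, so treat stained counts as lower bounds. The fallback is to count before permeabilization and detect your target with a fluorescent tag. Avoid scoring only the four survivors, as they may be unrepresentative.

Before optimizing, count a few fields live and again after fixation. Formaldehyde itself can raise GFP-filled membrane blisters that vanish in detergent, so thirty may be an overestimate. If they appear only on fixation, use the live count as your baseline.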